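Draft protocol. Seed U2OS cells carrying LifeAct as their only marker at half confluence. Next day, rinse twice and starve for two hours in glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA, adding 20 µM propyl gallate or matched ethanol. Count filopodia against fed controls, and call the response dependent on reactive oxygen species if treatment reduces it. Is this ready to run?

Comments. Inflated counts from overexpressed fascin aren't a concern, as the only marker is LifeAct. The decision rule, however, assumes that clearing a reactive molecule yields something inert. Where it yields the true trigger, a dependent response fails the test.

Here propyl gallate probably does the work of superoxide dismutase, generating the trigger, extracellular H₂O₂, from superoxide. It raises the count in starved U2OS cells, so your rule would give a false negative. Revise the protocol to test H₂O₂ directly:

1. Make starvation with and without 60 µg/mL catalase the deciding comparison.
2. Incubate fed cells with and without 0.2 mM H₂O₂ for two hours.
3. Test propyl gallate in fed cells, starved cells and starved cells with catalase, keeping ethanol equal.
4. Score number and length separately, since propyl gallate changes only number.
5. Accept H₂O₂ mediation if catalase inhibits and peroxide induces, taking any enhancement that catalase abolishes as further support.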